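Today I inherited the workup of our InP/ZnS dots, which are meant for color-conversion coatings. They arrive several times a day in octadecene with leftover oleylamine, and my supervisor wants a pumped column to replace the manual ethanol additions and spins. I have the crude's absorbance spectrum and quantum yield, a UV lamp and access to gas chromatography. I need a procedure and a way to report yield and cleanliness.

My instinct is to reuse ethanol, but what would keep the dots in the column? A centrifuge collects flocs whether or not they are sticky, whereas a bead bed needs them to cling, and they won't do that unaided. I need the oil as an adhesive. Under methanol it stays a separate liquid and spreads over hydrophobic glass, helped by the oleylamine. Ethanol dissolves more of that film, so it belongs at the end of washing.

This has only been established for a CdSe/ZnS formulation, so I'll first shake our crude with beads and each candidate solvent under the lamp. I want glowing beads, with no drifting flocs or droplets. If methanol gives that, my plan is as follows.

1. I'll pack nonporous, octadecyl-silanized glass beads of 70–110 μm.
2. I'll inject dye and take VE as the volume that carries out 99.5% of the integrated signal.
3. After conditioning with methanol, I'll feed crude and methanol together, starting at 2 mL of crude per 24 mL column and at most 10 mL/min. The glow should stay within three quarters of the bed. If it leaks, I'll recheck wetting and load less.
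4. I'll extract the film with about 2 VE of methanol.
5. I'll follow with about 0.5 VE of ethanol, or less if dots emerge.
6. I'll elute with hexane and keep the fluorescent fraction.

My recovery will be product absorbance times volume over feed absorbance times volume, using dilution-corrected first-exciton peaks. For removal, I'll evaporate the waste, dry the residue overnight at 100 °C and divide its mass by the crude mass. I'll also repeat the quantum yield and measure remaining ligands by gas chromatography. Matching one manual precipitation is a sensible goal, but I can't promise it for InP yet.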